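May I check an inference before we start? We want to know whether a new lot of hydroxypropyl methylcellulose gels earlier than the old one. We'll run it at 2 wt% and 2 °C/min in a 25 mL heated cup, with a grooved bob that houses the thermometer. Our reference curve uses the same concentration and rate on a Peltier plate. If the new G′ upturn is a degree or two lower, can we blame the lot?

The comparison changes the route by which heat reaches sample and sensor. Every apparatus has its own mismatch between their response times, so matching the ramp does not match the temperature error.

A plate's sensor lies near the heater and may lead the sample, while one in a bob may follow it. Identical material could then look earlier in your cup, and you would reject a good lot. Cup-and-bob onsets can fall with faster heating for poly(N-isopropylacrylamide), with a trailing sensor as the suggested cause. Labs don't all agree, so treat this as something to test for your cellulose ether.

Before blaming anything, run fresh portions in the cup at 0.2, 0.5, 1 and 2 °C/min. A thermocouple in the solution should reveal whether the display runs low or high. Then measure both lots in that one fixture, at a rate slow enough that the onset has stopped shifting. A remaining difference would concern the start of association, which can come before a gel forms. To say that the lot gels earlier, compare the temperatures at which tan δ loses its frequency dependence in isothermal sweeps.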